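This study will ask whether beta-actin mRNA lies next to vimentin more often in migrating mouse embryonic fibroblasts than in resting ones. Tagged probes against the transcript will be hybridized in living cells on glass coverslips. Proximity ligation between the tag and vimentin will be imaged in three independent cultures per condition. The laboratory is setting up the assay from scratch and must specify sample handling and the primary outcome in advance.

Preparation. Cells will recover for 15 minutes after probe delivery, then receive methanol for 10 minutes and acetone for 2 minutes, both at −20 °C. The customary hybridization fixative, paraformaldehyde, gives less poly(A)+ mRNA-vimentin signal in A549 cells when used at 1% with Triton, including in microtubule-stabilizing buffer. We expect a similar advantage for solvents in fibroblasts and will check it on one matched pair of coverslips.

Acceptance. Preparation will be judged on ligation puncta, since filament staining and probe volume can be alike under fixatives that give different signals. Untagged probes and vimentin depolymerization must each leave almost no puncta.

Outcome. Puncta in each whole-cell stack will be divided by probe volume, averaged within each culture, and compared between conditions.

Interpretation. If solvents bring RNA down onto adjacent filaments, absolute counts would overstate contact in life. We will therefore report the migrating-to-resting ratio, using only samples fixed and permeabilized identically with methanol and acetone.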